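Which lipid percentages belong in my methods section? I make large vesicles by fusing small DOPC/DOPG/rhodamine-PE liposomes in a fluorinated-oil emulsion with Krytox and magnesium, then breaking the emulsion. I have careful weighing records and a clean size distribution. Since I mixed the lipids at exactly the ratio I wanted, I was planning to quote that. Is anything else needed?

Yes, measure the finished composition. This route keeps DOPG roughly three times as well as DOPC or the dye, so its share can more than double and the surface becomes more negative. Using LC-MS with internal standards, find each lipid's after/before ratio and normalize it to DOPG's to obtain rᵢ. To reach target fractions tᵢ, mix xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). This adjustment is unvalidated and retention may vary with the recipe, so try mixes on either side and analyze those products too. Report both the input and the measured percentages.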